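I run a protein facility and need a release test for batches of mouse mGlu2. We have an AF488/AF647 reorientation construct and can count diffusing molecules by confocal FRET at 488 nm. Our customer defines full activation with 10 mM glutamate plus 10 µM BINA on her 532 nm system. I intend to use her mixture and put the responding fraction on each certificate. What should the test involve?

A certificate based on that mixture could misstate a good batch's activity, because BINA adds background at 488 nm that hides bursts and can lower apparent FRET. Specify 1 µM BINA with 10 mM glutamate at the same solvent fraction, since subtraction cannot rescue hidden events. Expect resolvable bursts and full reorientation, but validate this, as the guidance comes from one setup. Make sure ligand-only blanks sit well beneath your search threshold, and ask your customer to confirm that 1 and 10 µM reorient this mouse construct equally with her green-excited donor.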